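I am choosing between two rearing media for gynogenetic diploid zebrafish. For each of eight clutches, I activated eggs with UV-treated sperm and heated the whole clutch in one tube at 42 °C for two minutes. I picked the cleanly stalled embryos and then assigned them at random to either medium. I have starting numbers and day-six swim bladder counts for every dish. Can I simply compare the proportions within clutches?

Health after heat-shock genome doubling depends on the stage heated, with tolerance highest between pronuclear fusion and prophase, about 18 minutes after fertilization at 28 °C. That can distort a comparison when groups are shocked at different moments, even if they stall equally well. Your clutches were each heated together and randomized afterward, so stage cannot systematically favor either medium. Go ahead as planned. Divide inflated swim bladders by embryos assigned, take the difference between media within each clutch, and report the mean of the eight differences with its confidence interval.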